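A diet can provide energy yet lack other essentials, and the poor growth then gets blamed on something else. Mouse pups separated from their mothers and weaned early are light and stressed on recovery gel, but nearly normal on moistened chow. The apparent harm of separation is possibly malnutrition, so the whole ration needs checking.

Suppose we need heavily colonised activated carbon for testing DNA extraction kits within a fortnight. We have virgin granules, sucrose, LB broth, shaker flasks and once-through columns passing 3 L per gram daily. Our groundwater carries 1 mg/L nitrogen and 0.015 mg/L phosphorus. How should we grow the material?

Sugar, like the gel, is an incomplete ration. Bacteria given it in a flask of this water will probably exhaust the minerals, making sucrose seem useless. Unlike the pups, however, they need no richer food, because flow keeps bringing what is missing. What counts is total delivery, and under flow sucrose can give several times more biofilm than LB.

1. Multiply concentration by flow and time. Eight days supply 24 mg nitrogen and 0.36 mg phosphorus per gram, against needs of roughly 1.2 and 0.26 mg.
2. Shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours.
3. Rinse, pack and run once-through beside an unloaded column.
4. Harvest around day eight, before biomass declines.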